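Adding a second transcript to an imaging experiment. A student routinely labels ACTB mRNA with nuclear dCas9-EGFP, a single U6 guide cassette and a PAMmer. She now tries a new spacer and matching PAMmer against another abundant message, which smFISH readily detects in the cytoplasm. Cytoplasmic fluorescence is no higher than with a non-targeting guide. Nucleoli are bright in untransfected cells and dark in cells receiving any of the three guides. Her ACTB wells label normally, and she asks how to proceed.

Most people would first choose another site on the transcript, and here that is the right response.

Redesign is premature when dCas9 outnumbers its guide. This can happen with one U6 cassette and strong CMV expression, and it typically leaves unloaded protein in the nucleoli. The remedy then is three to six complete cassettes on one plasmid, ideally with lower, inducible dCas9 expression. In this student's cells, however, the new guide clears the nucleoli just as the working ACTB guide does. The protein is evidently being loaded, so there is no reason to rebuild the expression system. An inaccessible site or a poor guide-PAMmer pair is more likely.

She should verify both reagents against the expressed transcript, select a few alternative sites, and clone each spacer into her usual vector. About 24 hours after delivering each with its own PAMmer, she should compare background-subtracted cytoplasmic-to-nuclear intensity ratios with the non-targeting control. A promising pair must then colocalize with smFISH and leave target RNA and protein levels unchanged.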